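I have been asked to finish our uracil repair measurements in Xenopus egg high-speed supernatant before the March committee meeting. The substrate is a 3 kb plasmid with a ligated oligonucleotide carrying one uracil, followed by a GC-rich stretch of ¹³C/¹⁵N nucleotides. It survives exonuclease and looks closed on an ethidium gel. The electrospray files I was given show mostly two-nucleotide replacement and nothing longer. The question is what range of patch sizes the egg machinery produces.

That cutoff may belong to the substrate. Ligation leaves plasmids relaxed, which largely hides longer patches in this extract despite its topoisomerases. On negatively supercoiled DNA, I should expect something like two-thirds to exceed two nucleotides. Comparing the two forms is therefore my priority.

First, I'll design additional downstream sequences, since lower GC content can lengthen patches even on relaxed circles. I'll label the 5′ and 3′ flanks in separate substrates. Egg extract commonly removes a nucleotide or two upstream, so downstream labels alone overcount single-nucleotide repair. Keeping the label in the lesion strand avoids dilution by endogenous dNTPs.

After ligation and exonuclease cleanup, I'll divide each preparation. Half gets DNA gyrase and ATP for about three hours at 37°C, and half gets a mock treatment. Both are then phenol-extracted and precipitated. I'll confirm supercoiling on an intercalator-free or chloroquine gel, because our ethidium gel establishes only closure.

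Next I'll assay the forms side by side, starting near 150 nM plasmid and 1.5 µg/µl extract protein. The lesion stays uncut, as pre-incision favors single-nucleotide patches. A time course should confirm complete repair in about an hour, and I'll include a second extract concentration.

Then I'll excise the labeled fragment for negative-ion electrospray, using mass = charge × (m/z + 1.008). Each fully labeled purine replaced subtracts about 15 Da, and changing U to T adds 14 Da. A product's fraction is its peak height divided by the total for all repair products. Complete label loss gives only a minimum length.

Finally, I'll report every distribution with its topology, sequence and extract concentration, restricting the old files' conclusions to relaxed DNA. The evidence behind this plan is slim, so my paired reactions are the real check. The mechanism is unproven, and I won't claim that supercoiled plasmids represent chromatin better.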